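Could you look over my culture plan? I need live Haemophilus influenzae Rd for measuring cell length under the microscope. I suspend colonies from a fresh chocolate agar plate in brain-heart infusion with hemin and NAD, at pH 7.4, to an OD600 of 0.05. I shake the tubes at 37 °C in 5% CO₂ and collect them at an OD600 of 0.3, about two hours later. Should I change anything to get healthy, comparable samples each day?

Harvest at the same early exponential density every time, and keep your broth at pH 7.4. Cell length changes with growth phase, so a consistent collection point matters most.

Starting pH becomes a concern when cultures must stay in the incubator into stationary phase, for around 18 hours. The cells acidify the broth, and a start as high as pH 9.0 can then leave several times more alive, probably by neutralizing that waste. You collect after two hours at an OD600 of 0.3, before much acid has accumulated, so extra base has no such loss to prevent.

Warm the broth beforehand, and add hemin to 10 µg/ml and NAD to 2 µg/ml just before use. Take colonies from plates of the same age, disperse them well, and hold the volume and shaking speed constant. Read the density more often as it approaches 0.3, and image promptly.

On your first few runs, plate dilutions to confirm that this density gives a repeatable live count. CFU/ml equals colonies multiplied by the dilution factor and divided by the milliliters plated.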